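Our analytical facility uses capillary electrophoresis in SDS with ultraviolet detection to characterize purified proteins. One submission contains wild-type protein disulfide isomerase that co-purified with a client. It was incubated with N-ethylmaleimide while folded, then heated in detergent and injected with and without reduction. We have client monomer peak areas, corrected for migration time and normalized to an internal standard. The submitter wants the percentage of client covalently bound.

The reduced peak area R counts all client. The nonreduced area N counts originally unlinked client U plus client B released during preparation. Thus 1 − N/R falls below true linkage, 1 − U/R, by B/R.

B can dominate, because the isomerase's resolving cysteine apparently hides from alkylation and attacks the bond upon unfolding, before any separation begins. A plateau with increasing reagent cannot establish that B is zero.

Therefore, report "at least 1 − N/R", together with the partners' molar ratio and the value for a resolving-cysteine-to-alanine mutant, which suppresses release but may also stabilize transient bonds.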